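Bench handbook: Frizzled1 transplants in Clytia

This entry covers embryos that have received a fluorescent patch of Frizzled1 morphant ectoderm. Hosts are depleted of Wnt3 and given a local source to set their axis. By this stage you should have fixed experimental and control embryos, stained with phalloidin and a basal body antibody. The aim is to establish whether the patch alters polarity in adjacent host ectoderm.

Reoriented host cells can arise from the knockdown or from incomplete healing, which can make even control tissue an aboral pole. Survival therefore does not qualify a graft.

1. Collect deep actin stacks without squashing embryos, because projections conceal bumps.
2. Flag bulges, rosettes or smooth rims of elongated cells against ungrafted ectoderm. Do this before seeing basal bodies, to avoid bias.
3. Interpret only level, unflagged patches, since the others can steer polarity themselves.
4. Report flagged grafts separately by treatment, because the morpholino might affect healing.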